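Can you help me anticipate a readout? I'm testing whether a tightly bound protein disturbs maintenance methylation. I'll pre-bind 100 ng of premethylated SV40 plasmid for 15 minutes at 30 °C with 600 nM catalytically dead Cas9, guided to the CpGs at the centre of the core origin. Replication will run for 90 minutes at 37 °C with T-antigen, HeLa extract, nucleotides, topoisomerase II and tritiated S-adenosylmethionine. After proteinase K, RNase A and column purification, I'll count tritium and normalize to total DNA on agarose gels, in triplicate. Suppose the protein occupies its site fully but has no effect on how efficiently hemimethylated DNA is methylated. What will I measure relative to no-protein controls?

The centre of the SV40 core origin contains the GAGGC repeats on which T-antigen assembles. Your dCas9 will cover roughly 20–30 base pairs there and hold them in an R-loop before T-antigen arrives. It typically stays bound for hours, so at full occupancy it should prevent most initiation throughout your 90 minutes.

That matters because your plasmid is already methylated on both strands. It only becomes a substrate for maintenance methylation when replication creates hemimethylated daughters. Blocking the origin removes that substrate across the whole plasmid, even though the methyltransferase works perfectly.

Normalizing to total DNA won't correct for this. Unreplicated input is recovered and stained too, and usually makes up much of the DNA in these reactions. The denominator will therefore change modestly while the replication-dependent tritium largely disappears.

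You will measure much less tritium per unit DNA than in the no-protein controls, probably close to the background of a reaction without T-antigen. It will look like strong inhibition of maintenance methylation, but will reflect failed replication.

Move the guide to CpGs well away from the origin, and include non-targeting dCas9 and no-T-antigen controls. Because dCas9 can also stall forks elsewhere, normalize background-subtracted tritium to new DNA, measured by labelled dNTP incorporation in parallel reactions. Under your assumption, that ratio should match the control. To detect protection of just the few covered CpGs, use a site-specific readout such as hairpin bisulfite sequencing.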